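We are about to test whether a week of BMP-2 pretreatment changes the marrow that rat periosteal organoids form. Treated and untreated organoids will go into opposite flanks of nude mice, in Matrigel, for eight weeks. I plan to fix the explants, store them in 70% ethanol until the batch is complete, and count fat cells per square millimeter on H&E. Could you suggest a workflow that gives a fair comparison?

Keep a portion of every fixed explant out of that ethanol, and away from all other lipid solvents. You will need it for frozen sections, and lost lipid cannot be restored.

The reason is that these implants contain convincing imitations of fat cells, which are negative for both perilipin and Oil Red O. They may well be remaining Matrigel, but their contents are unsettled and could include lipid that staining misses. An H&E count could thus show a treatment difference that has nothing to do with adipocytes.

Process a piece of fatty marrow exactly like the reserved portions. Apply the two stains to neighboring sections of each, choosing a perilipin antibody that reacts with both species. Repeat after reviewing your processing if the marrow fails to stain or you see perilipin without lipid. List lipid-only holes as possible oil cysts or fat necrosis, and doubly negative holes as non-adipocytic. Then compare the paired flanks on the density of cells showing both a perilipin rim and lipid.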